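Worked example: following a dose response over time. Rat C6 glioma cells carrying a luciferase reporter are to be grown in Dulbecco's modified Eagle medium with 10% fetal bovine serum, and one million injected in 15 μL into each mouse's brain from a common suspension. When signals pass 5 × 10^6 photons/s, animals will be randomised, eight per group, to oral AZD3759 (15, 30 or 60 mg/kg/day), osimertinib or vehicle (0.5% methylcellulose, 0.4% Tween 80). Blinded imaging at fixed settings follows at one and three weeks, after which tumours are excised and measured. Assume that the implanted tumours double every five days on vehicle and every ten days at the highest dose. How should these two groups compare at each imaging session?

Luciferase produces light when living cells supply ATP and receive oxygen and luciferin. With consistent substrate dosing and imaging, photon flux roughly tracks viable tumour cell number. Randomisation gives the groups similar starting signals, and each then grows by a factor of 2 raised to the number of doublings elapsed.

One might wonder whether introducing the reporter has changed how these cells proliferate. It could have, but every mouse receives the same labelled suspension, and the stated doubling times already describe those cells. Any difference from parental C6 would bear on extending the growth rates to that line, and it cannot alter the comparison between these groups.

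At one week, vehicle tumours have completed 7/5 = 1.4 doublings and reach about 2.6 times baseline. Tumours on 60 mg/kg/day have completed 0.7 doublings and reach about 1.6 times baseline. From a start near 5 × 10^6 photons/s, that gives roughly 1.3 × 10^7 and 8 × 10^6 photons/s.

At three weeks, the groups have completed 4.2 and 2.1 doublings, reaching about 18 and 4.3 times baseline, or roughly 9 × 10^7 and 2 × 10^7 photons/s.

The highest-dose group should therefore give about 62% of the vehicle signal at one week and 23% at three weeks, with smaller tumours at excision. Both groups' tumours keep growing, while the gap between them widens.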